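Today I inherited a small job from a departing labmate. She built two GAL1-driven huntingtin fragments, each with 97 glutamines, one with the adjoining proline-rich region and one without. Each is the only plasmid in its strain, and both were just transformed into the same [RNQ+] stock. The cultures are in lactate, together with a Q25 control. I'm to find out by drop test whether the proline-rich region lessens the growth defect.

I'll equalize the lactate cultures and spot tenfold dilutions directly on selective galactose and glucose, using independent transformants. Would a night in galactose be needed first? That matters when a separate, co-induced suppressor must accumulate and act before polyQ aggregates, which can reduce real rescue to scattered colonies. My strains have no second induced gene. The proline-rich region belongs to the same polypeptide and is present as soon as the protein is made. The ordinary test fits, so I'll compare galactose growth, check loading on glucose and confirm similar expression.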